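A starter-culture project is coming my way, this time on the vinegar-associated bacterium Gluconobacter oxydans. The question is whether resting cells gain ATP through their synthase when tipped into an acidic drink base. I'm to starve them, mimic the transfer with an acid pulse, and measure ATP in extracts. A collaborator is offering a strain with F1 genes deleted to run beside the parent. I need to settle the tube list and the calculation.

Parent minus mutant is the easy calculation, but would a flat mutant mean only that the synthase is missing? Starved Zymomonas mobilis ZM4 gives me reason to ask. Its F1 deletion doesn't gain ATP after acid, and its fold gain is poor even after glucose, which there needs no synthase. Its FO deletion gains ATP after either. I can't assume Gluconobacter shares that pattern, but I shouldn't assume a clean blank either.

I'll ask whether an FO deletion is available as well. Every strain will go through the same starvation and then be split between an acid tube and a glucose tube. I'll record absolute ATP per biomass before and after, because a high baseline can make a healthy response look small as a ratio. A mutant that adds less ATP and ends below the parent gets flagged as a poor blank.

Gluconobacter relies heavily on respiration, so a weak glucose response here could also reflect the missing synthase itself. Whichever way those tubes come out, I'll report the strains separately, with no deletion subtracted and no share calculated.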